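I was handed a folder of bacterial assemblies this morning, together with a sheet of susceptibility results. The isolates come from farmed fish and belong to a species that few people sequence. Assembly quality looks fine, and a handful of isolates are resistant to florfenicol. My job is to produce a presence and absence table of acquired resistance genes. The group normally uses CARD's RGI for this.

Most people would run the defaults and enter zero for anything unlisted. I can't trust those zeros, because CARD's bitscore cutoff can relegate even a complete, 99%-identical floR to the hidden Loose category. I'll add `--include_loose` and judge every hit myself, starting at 80% identity or better and 80–120% of reference length, with most of the reference aligned. Those limits are unvalidated, so I'll look for a gap in the sorted identities. Then I'll run ResFinder on everything, keep imperfect matches, and align disputed genes before writing "not detected".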